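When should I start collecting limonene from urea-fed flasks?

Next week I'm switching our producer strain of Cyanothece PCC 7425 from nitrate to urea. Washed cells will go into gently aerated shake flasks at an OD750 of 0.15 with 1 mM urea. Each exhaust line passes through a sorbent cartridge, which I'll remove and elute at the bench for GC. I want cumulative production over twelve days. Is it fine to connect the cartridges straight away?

Most people collect from the moment of inoculation, and that backfires when the collector is a dodecane layer sitting on a dilute urea culture of this strain. The cells grow less and you recover less limonene, although the same layer scarcely troubles their growth on nitrate. With that arrangement, you would give them about three days before adding solvent.

Your collector is in the exhaust, and you elute it away from the flasks. No solvent reaches the cells, so there is nothing for a waiting period to protect them from. Leaving the cartridges off would only let the early limonene escape and make your total too low.

Change cartridges before they saturate, using a second one in series to check for breakthrough. Add up the limonene from all the eluates and divide by the culture volume. Keep the urea feeds modest, say 1 mM more on day 4 and again on day 8, because a dose over 2 mM brings healthy growth to an earlier end and leaves less biomass. Go ahead and connect the cartridges at inoculation.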